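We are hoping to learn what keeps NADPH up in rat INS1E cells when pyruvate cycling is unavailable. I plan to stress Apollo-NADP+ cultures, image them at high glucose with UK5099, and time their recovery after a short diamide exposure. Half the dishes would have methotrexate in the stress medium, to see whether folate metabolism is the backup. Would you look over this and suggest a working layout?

Your hypothesis is reasonable, as stressed INS1E cells likely do use folate cycling at high glucose with pyruvate cycling blocked. However, putting methotrexate in the stress medium could conceal it. In zebrafish embryo beta cells, the drug depresses the recovery plateau if added an hour before imaging, but not if present for all eight hours of stress. You will need to test whether your line shares that timing dependence.

Begin with an eight-hour stress and keep glucose and UK5099 treatment identical across three parallel sets of dishes. One gets vehicle, one gets methotrexate for the whole period, and one gets it for the concluding hour. Add unstressed dishes for reference.

Timing the recovery is insufficient, because the fish deficit appears without a detectable half-time change. Also measure how far anisotropy remains below its pre-diamide value after washout, using a fit that can finish below baseline. Check that the sets start at similar values and oxidise similarly.

If no plateau falls, verify the stress and drug delivery and then try LY345899. Hold off scaling up until you have compared the two schedules.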